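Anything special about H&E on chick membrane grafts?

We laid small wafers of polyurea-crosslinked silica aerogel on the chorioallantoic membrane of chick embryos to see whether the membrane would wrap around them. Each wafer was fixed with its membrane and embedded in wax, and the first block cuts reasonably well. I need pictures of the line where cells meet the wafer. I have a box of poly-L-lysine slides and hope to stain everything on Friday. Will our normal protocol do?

Best answer: Change the slides to glass coated with egg albumin. This aerogel tolerates wax processing and the microtome, so all looks well until the early staining baths, where it readily floats off poly-L-lysine. You would probably be photographing membrane beside a wafer-shaped blank, possibly minus the cells that clung to the wafer. Silane and Superfrost slides have the same weakness, whereas albumin can hold the material right through H&E and coverslipping.

Support for albumin is limited, and I would not assume it carries over to chick membrane without a check. Before Friday, put one 5 µm graft section and one section of an unused wafer on albumin slides. Look at both while they are still in wax, then again under the coverslip. A wafer absent at the first look was probably lost in cutting or transfer, while one that vanishes afterward failed to stick.

If both stay put, mount the rest the same way, with spares. The wafer itself picks up some dye, so compare it with the unused one before calling any color tissue.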